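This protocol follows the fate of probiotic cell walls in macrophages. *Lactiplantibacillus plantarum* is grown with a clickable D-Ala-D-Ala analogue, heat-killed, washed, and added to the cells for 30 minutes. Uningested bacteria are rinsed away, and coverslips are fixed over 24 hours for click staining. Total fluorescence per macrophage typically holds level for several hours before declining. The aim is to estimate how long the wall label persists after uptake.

1. Run an ordinary chase in fresh medium and read the curve directly. A level signal can conceal rapid turnover when living bacteria keep building retained probe into their walls, and that calls for a reversible synthesis inhibitor. These bacteria were killed before uptake, so incorporation is already zero and there is nothing to block.
2. Measure background-subtracted integrated fluorescence per macrophage, because summing the whole cell keeps clumping or dispersal of bacteria from changing the result.
3. Count macrophages and check uptake with a bacterial counterstain, since detachment or uneven loading could imitate digestion.
4. Report the early plateau as a lag before net label loss, because no new labeling can be propping it up.
5. If the later decline is exponential, fit L(t) = A·exp(−kt) + C, timing from the end of the lag. Here A is the decaying signal and C is the residual, and ln(2)/k gives the half-life.
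6. Describe the result as persistence of wall label, because the tag reports on peptide stems and the glycan may be cleared at another rate.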